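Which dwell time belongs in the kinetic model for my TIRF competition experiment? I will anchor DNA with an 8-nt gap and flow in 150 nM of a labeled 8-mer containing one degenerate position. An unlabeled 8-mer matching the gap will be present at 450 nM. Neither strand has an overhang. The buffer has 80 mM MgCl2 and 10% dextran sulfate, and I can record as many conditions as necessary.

Measure the dwell at 450 nM competitor and compare it with the dwell at zero before choosing. In this setup, matched competitor can markedly shorten measured events even without an overhang, so a model that only blocks empty gaps may overestimate them. The evidence is limited and labs report differing results, so run your own check.

Titrate matched and single-mismatch competitors separately in your buffer. Record localizations and event frequency, and fit the dwells. With two exponentials, use τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), weighting by event fractions. Check for missed events with shorter exposures, and for lost sites with a final competitor-free movie.

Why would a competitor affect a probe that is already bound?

That is unsettled. It may actively displace the probe, or it may stop rapid rebinding that otherwise joins several visits into one apparent event. Neither dwell can therefore be assumed to be the intrinsic lifetime. Your decision is the same either way: keep the blocking model if dwells stay flat, and use the 450 nM value if they fall.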